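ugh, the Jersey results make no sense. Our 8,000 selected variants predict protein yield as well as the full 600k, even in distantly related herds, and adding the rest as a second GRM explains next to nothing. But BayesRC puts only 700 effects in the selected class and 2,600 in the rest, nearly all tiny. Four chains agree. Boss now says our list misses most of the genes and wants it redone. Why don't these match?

They needn't conflict. BayesRC can put thousands of tiny effects in the background even when the selected class holds every causal variant. Your predictions say the list captures nearly all the usable signal.

Look at the rates: 700 of 8,000 is 8.8%, while 2,600 of roughly 592,000 is 0.44%. That's about twentyfold enrichment in your list.

The background count also isn't a count of missed genes:

- Linkage disequilibrium is long in Jerseys, so the huge background offers many substitutes for your variants, and small effects can leak into it.
- The data can barely distinguish a tiny effect from zero, so the size of the smallest mixture component depends heavily on the prior. Four chains agreeing shows convergence, but they all share that prior and any leakage.
- The count is usually an average over iterations, with different variants drifting in and out, each with a very low inclusion probability.

Leakage ranges from slight to severe, so your 2,600 could still be real missed signal. To check, simulate phenotypes on your own genotypes, matching heritability, sample size and classes. Put all causal variants inside the list, then move increasing fractions outside, refitting several replicates each. If the all-inside case reproduces your split, the counts can't show that anything was missed, though they don't prove the list complete. If it leaks little, take the background effects seriously.

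I'd also calculate the genetic variance by class. For each saved iteration, compute the animals' genomic values from each class separately, then take their variances and covariance. Use genomic values because summing squared effects ignores linkage disequilibrium. Variance can leak too, so judge the background's share against the simulations.

If your boss needs more, rerun with a prior favouring zero more strongly in the background, or drop the smallest nonzero component. If the count moves a lot while accuracy holds, it was never well determined. Also compare your list with a few random sets of 8,000, matched for allele frequency, in the distant herds. Random panels can do well within Jerseys, so this shows what your selection adds. Make sure those herds played no part in choosing the variants, as that would flatter the list.

I wouldn't redo it. If any background windows (say 50 kb) show high summed inclusion probability, appreciable variance and weak linkage disequilibrium with your list, just add those. You can tell your boss that the counts alone don't establish missed genes, and including the rest of the genome doesn't improve prediction.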